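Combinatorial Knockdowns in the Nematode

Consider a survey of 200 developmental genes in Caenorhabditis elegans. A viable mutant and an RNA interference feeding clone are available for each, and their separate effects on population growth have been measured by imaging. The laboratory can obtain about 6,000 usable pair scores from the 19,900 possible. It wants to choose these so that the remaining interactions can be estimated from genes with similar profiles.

Each score arises by feeding one mutant a clone targeting a second gene and comparing growth with the expectation from the separate perturbations. A gene's scores form its profile, and two profiles are comparable only at partners tested with both.

Random allocation makes that overlap proportional to the square of coverage. Here it averages about 200 × 0.3² = 18 partners, so unrelated genes may look alike by chance. This probably explains why concentrating effort on a reference panel can improve imputation when at least half the pairs are omitted.

Select 31 genes at random and test each with all 199 others. This requires 31 × 169 + 31 × 30/2 = 5,704 pairs and provides 31 common partners. Assign the remaining 296 measurements to random pairs among the other 169 genes. Impute without those scores, then correlate them with their predictions, since cross-validation on panel pairs alone may misrepresent the untested block.

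The evidence is mixed, and an advantage in worms is not assured. Where a comparable dense dataset exists, mask it repeatedly to 30% coverage under each design before committing plates.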